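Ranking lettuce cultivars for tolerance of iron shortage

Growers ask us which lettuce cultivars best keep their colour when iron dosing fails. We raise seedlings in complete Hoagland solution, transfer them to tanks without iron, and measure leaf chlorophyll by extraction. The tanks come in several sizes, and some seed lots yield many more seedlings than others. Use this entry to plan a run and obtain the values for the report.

1. Fix one solution volume per plant for every cultivar and treatment. This matters most, because a heavily stocked tank could make a cultivar look tolerant. Although crowding might seem to hasten iron depletion, it keeps Arabidopsis greener. The likely cause is a smaller share of manganese and zinc, which enter through the activated iron-uptake system and aggravate chlorosis.

2. Choose that volume with a pilot, for example at 25, 100 and 400 ml per plant, judged by measured chlorophyll. Arabidopsis yellows clearly at 100 ml and more strongly at 400 ml, with larger volumes untested. That guidance rests on one accession, so it needs checking in lettuce and should not be assumed for soil or grasses.

3. Log each metal's supply as concentration × tank volume ÷ number of plants. This exposes mismatches between tanks. Put extra replicates in extra tanks.

4. Prepare the treatment solution with its usual manganese and zinc, omitting just the iron. Lowering the two together can hide the symptom being scored.

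5. Provide enough sulphate. Sulphur starvation can suppress the iron-uptake response and yellowing, although species vary.

6. Change all solutions on a common timetable. Skipping changes to exhaust iron may exhaust the other metals too, and the effect of renewal is unknown.

7. Include iron-supplied tanks of each cultivar at identical stocking, so that natural paleness is not scored as deficiency.

8. Punch discs from young leaves that developed during treatment, where symptoms show best. Extract in pure acetone in the dark to protect the pigment.

9. Read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml equals 7.05 × A661.6 + 18.09 × A644.8. Multiply by millilitres of extract and divide by total disc area to make samples comparable.

10. If yellowing is slight, recheck stocking and assay leaf manganese, zinc and iron before reporting tolerance or contamination. A greener leaf does not necessarily hold more iron.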